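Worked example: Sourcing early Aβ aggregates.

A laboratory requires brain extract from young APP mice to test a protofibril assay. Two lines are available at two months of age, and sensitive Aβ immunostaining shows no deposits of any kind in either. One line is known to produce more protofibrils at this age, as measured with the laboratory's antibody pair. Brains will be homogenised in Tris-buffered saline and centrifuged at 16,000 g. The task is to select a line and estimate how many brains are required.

A hasty choice based on protofibril reputation can put mouse lines in the wrong order when their brains contain plaques of differing compactness. Diffuse deposits appear to fragment during homogenisation and contribute to a 16,000 g supernatant, whereas dense cores largely sediment. An aged line with loose plaques may then lead at that force and fall behind at 100,000 g.

These young animals, however, have no deposits. Neither line has a store of plaque material to release, so compactness has no bearing on the decision. The laboratory should take the line known to produce more protofibrils at this age.

To size the batch, prepare a few brains with a fixed buffer ratio and homogenisation setting, spin as planned and assay serial dilutions. Multiply the supernatant volume per brain by the dilution factor that gives the required signal. Divide the total working volume needed by this yield and round up to obtain the number of brains. Young tissue may give little signal, so confirm that the pilot reads clearly above a non-transgenic extract before scaling up.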